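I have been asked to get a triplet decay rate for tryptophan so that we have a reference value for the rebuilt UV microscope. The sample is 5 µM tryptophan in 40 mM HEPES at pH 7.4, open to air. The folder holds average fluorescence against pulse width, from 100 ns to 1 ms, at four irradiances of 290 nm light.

Can I read the microsecond drop as triplet build-up? That reading fails in unbuffered acid, where slow, light-driven protonation changes apparently brighten tryptophan over 0.5–10 µs and hide the triplet. This sample is neutral and already contains 40 mM HEPES, so proton exchange gives me no reason to remake it.

I will fit the four curves together with the usual triplet, radical and slower dark state. With build-up rate b and decay rate kt, the triplet relaxes at b + kt with amplitude b/(b + kt). I expect kt near 0.74 µs⁻¹.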